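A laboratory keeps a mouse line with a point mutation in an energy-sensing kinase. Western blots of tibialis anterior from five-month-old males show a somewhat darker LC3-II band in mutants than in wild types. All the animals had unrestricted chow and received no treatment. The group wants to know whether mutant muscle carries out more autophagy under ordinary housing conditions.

Let LC3-II form at rate S and disappear at rate kL, where L is its abundance. At steady state, L = S/k. A darker band could therefore mean faster production or slower removal.

Reducing k lets material that would have been degraded pile up. Colchicine does this, giving the estimate:

Flux = mean normalized LC3-II with colchicine − mean normalized LC3-II with vehicle.

Comparing genotypes means comparing two such differences, so the appropriate test is the genotype-by-colchicine interaction.

The subtraction is informative only if accumulation is detectable. Injecting 0.4 mg/kg intraperitoneally at 0 and 24 hours, with harvest at 48, usually achieves that in fed mice. Some laboratories see no increase, for unknown reasons, so verify it in your own fed wild types first.

Without that increase, two near-zero differences cannot establish equal basal flux. Reducing k further is unsafe, because 0.6 mg/kg can be lethal. That leaves raising S by adding matched groups fasted during treatment, with approval, water, close monitoring and the briefest effective fast. Because fasting changes S, those groups measure induced flux, and also belong in any study asking about induction.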